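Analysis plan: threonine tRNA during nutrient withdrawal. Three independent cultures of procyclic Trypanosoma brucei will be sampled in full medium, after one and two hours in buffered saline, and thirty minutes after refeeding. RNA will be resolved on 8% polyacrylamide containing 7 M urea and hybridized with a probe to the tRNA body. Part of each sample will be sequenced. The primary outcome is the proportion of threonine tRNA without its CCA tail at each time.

The signals arise because a body probe detects both intact and trimmed molecules, which the gel separates by mobility. Mobility need not follow length: in this system, the form lacking three nucleotides runs slightly above the mature form. We will therefore assign bands by their 3′ ends, since assignment by size would invert the outcome.

The deciding test will be treatment of deacylated RNA with CCA-adding enzyme, CTP and ATP, alongside a mock reaction. The band that moves to the mature position will be provisionally called trimmed, and we expect it to move downward. Persistence after mild alkali will exclude charging, and leader and trailer probes will test for precursor.

Reads will be classed as having complete, partial or missing tails, using references with the tail appended because it is not encoded in the genome. Given library bias, we will compare only trends with the blot.

If the enzyme test, sequencing and time course agree, we will report trimmed/(trimmed + intact) from background-corrected signals, excluding the 3′ half near 37 nucleotides. Otherwise, the bands will be reported as unassigned.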